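An antiviral coating scores no better than bare steel, and you might write it off. But steel itself can sharply reduce recoverable virus during prolonged wet contact. Include inert plastic, and the coated surface's activity can become visible. A tie with a comparator means little until you know what the comparator does.

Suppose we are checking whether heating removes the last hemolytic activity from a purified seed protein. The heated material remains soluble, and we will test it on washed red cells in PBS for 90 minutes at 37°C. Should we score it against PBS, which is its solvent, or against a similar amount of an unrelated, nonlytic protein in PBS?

We hope to prove an absence by obtaining a tie. Any reference that causes the outcome by itself makes such a tie too easy to obtain.

Here PBS is the steel. Washed cells can lyse in it, while dissolved protein can protect them, probably by coating surfaces. Residual activity could fit within that gap, and we would wrongly declare the heating sufficient.

Choose the nonlytic protein, which serves as our plastic. Use bovine serum albumin at matching molarity in the same buffer, and define its reading as 0%, with complete lysis as 100%. Report PBS separately, and judge residual activity by the excess over albumin, even when the heated sample equals PBS.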